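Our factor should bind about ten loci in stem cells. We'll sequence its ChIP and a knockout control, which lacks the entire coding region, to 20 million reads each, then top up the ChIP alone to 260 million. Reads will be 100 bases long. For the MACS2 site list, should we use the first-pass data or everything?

Residual protein in the control would be the usual fear, but deleting the whole coding region rules that out. What matters is that only one side of the comparison grows. Software must then compensate, and compensated data aren't guaranteed to behave like matched data.

After your top-up, MACS2 would scale the ChIP down thirteenfold. With sparse binding, that can lose about half the peaks seen at matched depth, so real loci would be scored as unbound. The cause is unknown, and the evidence rests on one factor.

Prefer the first-pass depth, and use the extra reads to repeat it, since scaling won't do the same job. Draw five random tenths before duplicate removal and call each against the knockout at q = 0.05. Call everything once to measure any loss. Then test completeness with `-p 0.001 --scale-to large --nomodel --extsize L`, taking fragment length L from cross-correlation. Keep peaks that consistently pass an irreproducible discovery rate of 0.01 across all subset pairs, and check that they match the default subset calls.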